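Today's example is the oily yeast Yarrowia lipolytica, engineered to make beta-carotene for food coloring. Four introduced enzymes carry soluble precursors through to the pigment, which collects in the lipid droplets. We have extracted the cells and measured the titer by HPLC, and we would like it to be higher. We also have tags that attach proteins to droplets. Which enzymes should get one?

Most people would tag all four, hoping to pass intermediates between neighbors. But a droplet has limited surface, and anchored proteins appear to compete for it. Each addition may displace the enzyme that benefits most, leaving you with much less pigment than one good fusion would give. You also couldn't tell crowding from a tag that had damaged an enzyme.

So begin with one anchored enzyme per strain. Ask whose substrate most prefers oil. Here the cyclase, which acts on lycopene, is a sensible first candidate. Build it facing the cytosol and facing inward, since orientation can change access to substrate, and leave the others untagged. Then try the first enzyme alone, facing the cytosol, where its soluble substrates are.

Combine only fusions that beat the parent, and keep a combination only if it also beats your best single fusion. The evidence is thin and laboratories disagree, with some combinations matching or slightly exceeding a single anchor. To learn what happens in Yarrowia, grow those strains side by side.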